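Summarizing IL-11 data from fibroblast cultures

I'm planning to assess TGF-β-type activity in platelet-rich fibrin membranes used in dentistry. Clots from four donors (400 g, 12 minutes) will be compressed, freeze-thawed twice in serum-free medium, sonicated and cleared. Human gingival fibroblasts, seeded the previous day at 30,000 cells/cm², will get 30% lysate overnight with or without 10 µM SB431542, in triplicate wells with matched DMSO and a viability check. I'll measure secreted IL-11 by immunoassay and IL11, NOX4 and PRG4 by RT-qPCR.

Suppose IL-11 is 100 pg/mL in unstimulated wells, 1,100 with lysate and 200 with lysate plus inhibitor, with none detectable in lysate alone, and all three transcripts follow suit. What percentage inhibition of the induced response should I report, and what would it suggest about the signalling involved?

I'd first subtract the baseline. Lysate adds 1,000 pg/mL without inhibitor and 100 pg/mL with it, and since lysate alone has no detectable IL-11, the increase comes from the fibroblasts.

Could SB431542 be suppressing the response through another target? At 10 µM it can affect kinases such as RIPK2 and CK1, but that would have to erase most of the IL-11 induction and suppress NOX4 and PRG4 too. Platelets are rich in TGF-β1 and all three genes respond to it, so I find receptor blockade far likelier, provided viability holds. The compound also blocks ALK4 and ALK7, although the platelet source favours ALK5.

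I also wonder whether the inhibitor lowers basal secretion. Even if that fell to zero, the remaining induction would be 200 pg/mL and inhibition would be 80%, leaving the interpretation unchanged.

I'd report 90% inhibition of the induced IL-11 response, calculated as (1,100 − 200)/(1,100 − 100). Together with the transcripts, this suggests that the lysate acts largely through TGF-β type I receptor kinase signalling, most likely via ALK5, consistent with TGF-β activity released from the membranes.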